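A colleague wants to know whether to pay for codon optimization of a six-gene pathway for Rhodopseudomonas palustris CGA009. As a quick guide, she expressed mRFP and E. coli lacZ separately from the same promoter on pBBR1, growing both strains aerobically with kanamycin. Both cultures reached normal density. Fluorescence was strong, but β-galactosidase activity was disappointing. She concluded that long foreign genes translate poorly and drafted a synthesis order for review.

A bulk activity reading arises from how many cells carry the gene, how many copies they hold, and how much enzyme each copy yields. Her conclusion concerns only the last factor.

In this host, pBBR1-lacZ can average well under one copy per chromosome during growth in kanamycin, even though the mRFP version is well maintained. Neither turbidity nor the red control therefore justifies the order. Weak killing may explain the loss, although that is unproven.

She should remake the lacZ plasmid with gentamicin resistance and use 300 µg/mL, shielding the reporter from marker read-through in both versions. Using total DNA from several mid-exponential cultures, she should divide marker copies by dxs copies, measured with qPCR assays of 90–110% efficiency. Values under one mean poor maintenance. Alongside, she should record how soon each antibiotic halts wild type and whether survivors appear within ten days on drug-free plates.

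If copy number and activity recover together, her argument for recoding weakens. The pathway plasmid then needs its own check, since lacZ cannot vouch for it either.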